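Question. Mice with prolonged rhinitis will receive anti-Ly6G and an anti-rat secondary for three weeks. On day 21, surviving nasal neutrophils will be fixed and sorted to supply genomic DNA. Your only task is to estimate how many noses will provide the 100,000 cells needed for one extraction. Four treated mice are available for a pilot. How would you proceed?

Model answer. A neutrophil count merges distinguishable populations, and a sum can conceal a steep loss in one of its parts. In the nose, this regimen can remove Siglec-F+ neutrophils more consistently than Siglec-F− ones. Laboratories' results differ, so anyone asking what the lost cells do should check each subset at every harvest.

That misleads only when the conclusion depends on which cells remain. Here depletion may well be uneven, but either kind of cell supplies one genome, so the total is exactly the quantity required.

I would stain Ly6G after fixation and permeabilisation, since injected antibody masks it at the surface, and sort all live, single CD11b+ Ly6G+ leukocytes from each pilot nose. I would then divide 100,000 by the mean yield and round up, allowing for variation between mice.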